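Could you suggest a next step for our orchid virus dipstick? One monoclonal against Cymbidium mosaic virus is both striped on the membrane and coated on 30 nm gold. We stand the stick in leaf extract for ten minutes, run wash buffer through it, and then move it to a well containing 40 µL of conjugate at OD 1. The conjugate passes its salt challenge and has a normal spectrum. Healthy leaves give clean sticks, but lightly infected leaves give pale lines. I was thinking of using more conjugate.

Go ahead and use more. With one monoclonal on both sides, extra detector can be harmful when it meets the antigen before capture, because it may cover the epitopes that the membrane antibody needs. Your virus is already captured, and the stick washed, before any gold arrives. The conjugate therefore cannot block it on its way to the line, and an ordinary concentration series is appropriate.

1. Keep your present antibody coating, since the gold is stable.
2. Prepare conjugate at OD 1, 2, 4, 6 and 8, staying with 40 µL per well.
3. At each level, run duplicate sticks with a lightly infected extract and a healthy one. Keep the wash and reading time constant.
4. Take the concentration that gives the clearest weak positive while healthy extract stays blank. If the signal levels off, use the lowest OD on that plateau.

Expect the line to darken until the captured virus is fully labeled or background interferes. The useful amount differs between labs, so confirm your gain with replicated dilutions of infected extract.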